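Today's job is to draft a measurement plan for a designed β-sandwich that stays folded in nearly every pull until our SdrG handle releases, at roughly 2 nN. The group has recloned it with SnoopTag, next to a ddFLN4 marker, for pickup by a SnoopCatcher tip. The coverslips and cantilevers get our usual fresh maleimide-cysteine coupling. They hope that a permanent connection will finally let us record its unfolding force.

What will break once the handle cannot let go? Going along the chain, I find a newly made thiosuccinimide at each end, neither hydrolyzed nor ever loaded. With SdrG, anchors lived through many pulls, and stretching promotes the ring opening that strengthens them. That probably explains our best forces. One-shot tethers miss this conditioning, so the redesign may well reach less force than we already have.

The plan therefore has to begin with the anchors. I will propose replacing maleimide on both sides, or opening the rings with mild alkali after conjugation. Fixing only the coverslip would leave the tip as the limit. Neither remedy is proven for this purpose, and the mechanism is an inference, so an untreated control goes alongside.

I will count only single tethers showing normal ddFLN4 unfolding. For each, the loading rate is retraction speed times the final slope of force against piezo travel. Within matching rate bins, I will compare median and 90th-percentile detachment forces.

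If the sandwich still stays folded, I can claim stability only up to the loads those tethers actually carried.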